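When you calibrate on one thing and predict another, your answer leans toward the thing you calibrated on. Microscopists enlarge cells in a swelling gel and expect everything inside to spread by the gel's factor. But the fibres under a trypanosome's surface come out nearly 30% farther apart than expected, probably because structures swell unequally, though the reference spacing could also be wrong. Every later step built on that prediction inherits its error.

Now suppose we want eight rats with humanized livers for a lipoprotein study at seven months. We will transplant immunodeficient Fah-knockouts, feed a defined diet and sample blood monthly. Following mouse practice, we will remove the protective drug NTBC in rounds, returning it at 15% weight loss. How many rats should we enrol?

Our head count rests on a rule from another animal, so it will lean toward that animal's survival. The mouse is our gel, and the rat is the structure that fails to match. Rats succumb to withdrawal in about ten days, against a month or two for mice. Allow a few spares and we could still finish with none.

So settle the regimen before the number. Weight is an undependable measure of liver injury in these rats, and rescue needs a fixed timetable. Give retrorsine two weeks before transplantation to block host hepatocyte proliferation and, starting a week later, repeat seven days at 0.2 mg/L and four at 5 mg/L, intervening sooner for illness. Nine-day phases kill about half, so check tolerance in your own colony first. Only then set enrolment, allowing for occasional deaths and weak grafts.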